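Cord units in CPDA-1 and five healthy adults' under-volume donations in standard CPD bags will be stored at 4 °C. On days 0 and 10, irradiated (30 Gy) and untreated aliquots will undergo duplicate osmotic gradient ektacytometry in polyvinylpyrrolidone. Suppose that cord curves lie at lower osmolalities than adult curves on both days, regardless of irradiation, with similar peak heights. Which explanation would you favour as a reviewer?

An osmotic gradient curve reports several properties. Its hypotonic minimum tracks surface-to-volume ratio and osmotic fragility, its hypertonic limb tracks hydration and internal viscosity, and its height reflects maximal deformability. A leftward shift with preserved height therefore suggests different water content or geometry with an intact membrane. Its presence on day 0 and in untreated aliquots argues against storage injury or irradiation as the cause.

The main alternative is that the adult curves have moved right. Underfilled bags contain excess acidic anticoagulant, and a lower pH draws chloride and water into red cells. To explain the result, however, this effect would have to be greater in the adult units and persist during measurement. A donation of roughly 300 to 400 ml in 63 ml of CPD has one part anticoagulant to five or six parts blood, against the usual seven, while cord collections commonly contain proportionally more. Extensive dilution in buffered polyvinylpyrrolidone also reverses much of any acute pH-driven swelling. Underfilling is thus an unlikely explanation unless it was extreme.

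The anticoagulants also differ, but the adenine and extra glucose in CPDA-1 mainly sustain metabolism during storage and should not create a separation on day 0.

The favoured explanation is an intrinsic difference between neonatal and adult red cells in hydration and geometry, consistent with the greater osmotic resistance of neonatal cells, with comparable maximal deformability. A reviewer could reasonably request fill volumes, MCV, MCHC and the separate curve landmarks to describe that difference more precisely.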